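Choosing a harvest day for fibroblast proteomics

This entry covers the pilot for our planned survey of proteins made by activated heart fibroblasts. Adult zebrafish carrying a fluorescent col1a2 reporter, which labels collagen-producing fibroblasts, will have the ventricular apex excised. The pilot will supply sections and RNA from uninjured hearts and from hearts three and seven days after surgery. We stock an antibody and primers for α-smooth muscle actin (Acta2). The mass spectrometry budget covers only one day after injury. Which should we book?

Most people would book the day with the most Acta2. However, fibroblasts in adult zebrafish respond to this surgery without detectably inducing it, so you would be choosing between two baseline readings and might even cancel the project.

1. Count reporter-positive cells in matched lower-ventricle regions on both days and in uninjured hearts. These cells become more numerous after resection.
2. Measure the activation genes postnb and fn1a/b in fibroblasts collected together with epicardium, the heart's outer layer. They rise strongly in this combined population.
3. Do not substitute col1a2 RNA for the reporter, because the inner lining of the heart transcribes it too.
4. If you include Acta2, image it with the reporter and a nuclear dye, leaving vessel walls out of the counts. The antibody alone cannot identify a fibroblast.
5. Choose the day from steps 1 and 2, since these register the response.

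A new student asked, "Can we be certain this will pick the right day?" Both measures detect activation after this operation, but neither guarantees when a particular protein peaks. Book the day on which counts and transcripts together stand clearest above the uninjured values.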